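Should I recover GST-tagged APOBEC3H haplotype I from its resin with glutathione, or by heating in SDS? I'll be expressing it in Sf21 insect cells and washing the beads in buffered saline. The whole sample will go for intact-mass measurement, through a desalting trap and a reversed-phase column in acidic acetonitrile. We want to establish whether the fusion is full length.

Best answer: Salt suppressing the signal is the usual concern, but your trap deals with that.

Either option detaches a fragile enzyme from its support, which can leave it present but no longer working. Your fusion is a known example: it can be active on beads and inactive after elution, and no one has established why. For that to produce a false negative, however, the measurement must depend on catalysis, as a deamination assay does. Yours contains no reaction at all. The column conditions will unfold the protein anyway, and its chain length can be read whether or not it works.

Use ordinary glutathione elution, starting with 10 mM reduced glutathione in 50 mM Tris pH 8. SDS interferes badly with electrospray and is troublesome to remove, so submit the glutathione eluate.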